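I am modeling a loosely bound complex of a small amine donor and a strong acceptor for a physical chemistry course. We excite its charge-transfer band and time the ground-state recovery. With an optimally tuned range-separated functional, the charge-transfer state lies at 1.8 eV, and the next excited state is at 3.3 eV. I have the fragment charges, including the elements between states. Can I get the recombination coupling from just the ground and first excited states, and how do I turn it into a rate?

Yes, use ordinary two-state fragment charge difference. It becomes risky when a charge-transfer state lies within a few tenths of an electronvolt of local excitations. Mixing then contaminates the off-diagonal charge element, and the large gap to the ground state magnifies the error, sometimes 30- to 100-fold. Your nearest excited neighbor is 1.5 eV away, so that crowding is absent. This isolation is what justifies the pairwise treatment.

1. Take the donor-minus-acceptor charge differences for the ground state (Δq₁₁), the charge-transfer state (Δq₂₂) and the transition between them (Δq₁₂). Complete transfer of one electron changes Δq by 2.

2. With the vertical gap ΔE from the same calculation, evaluate |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

3. Obtain the recombination free energy ΔG from relaxed geometries with state-specific solvation. Linear-response solvation can leave charge-transfer energies too high by several tenths of an electronvolt.

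4. Estimate the low-frequency reorganization energy λ, which is mostly due to solvent, and the high-frequency internal part λᵢ. Choose an effective vibrational quantum ħω and set S = λᵢ/ħω.

5. Calculate the Marcus–Levich–Jortner rate, summing over n = 0, 1, 2 and onward until it converges:

k = (2π/ħ)V²(4πλk_BT)^(−1/2) Σₙ [exp(−S)Sⁿ/n!] exp[−(ΔG + λ + nħω)²/(4λk_BT)].

6. Add any competing decay channels and compare the predicted recovery with your measurement.

The rate expression assumes weak coupling and localized states, so confirm that your V and charges fit that picture. If the prediction misses, examine ΔG and the reorganization energies first, because inverted-region rates are very sensitive to both.

Reports on how much extra states matter are mixed. Your students can check the isolation here by confirming that the higher states remain distant at the relaxed, solvated geometry from step 3.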